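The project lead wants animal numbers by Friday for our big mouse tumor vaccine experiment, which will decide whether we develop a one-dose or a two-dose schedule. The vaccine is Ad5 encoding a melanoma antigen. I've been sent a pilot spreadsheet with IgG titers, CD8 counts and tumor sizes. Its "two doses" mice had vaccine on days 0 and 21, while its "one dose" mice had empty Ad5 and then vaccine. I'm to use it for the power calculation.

Everything hangs on the effect size, and this spreadsheet holds the wrong one. A real one-dose recipient would never have seen Ad5. These mice had, which commonly cuts or erases antibody and CD8 responses to the encoded antigen. The pilot gap is probably too wide.

For 80% power at a two-sided 5% level, I need roughly 16 × (SD/difference)² mice per group, with both quantities on the log scale. If the true difference is half the pilot's, I need four times as many. Reusing that control could also commit us to an unnecessary dose.

For Friday, I'll give provisional numbers based on the smallest gain worth an extra injection. I'll also request a small concurrent run of vaccine/vaccine, buffer/vaccine, empty/vaccine and buffer/buffer. Vaccine/vaccine minus buffer/vaccine is the contrast for both the final sizing and the schedule decision.

I can't borrow a correction factor, since labs get differing results and sometimes even see higher antibodies. I'll measure empty/vaccine minus buffer/vaccine myself, with separate confidence intervals for IgG, CD8 counts and tumor size.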